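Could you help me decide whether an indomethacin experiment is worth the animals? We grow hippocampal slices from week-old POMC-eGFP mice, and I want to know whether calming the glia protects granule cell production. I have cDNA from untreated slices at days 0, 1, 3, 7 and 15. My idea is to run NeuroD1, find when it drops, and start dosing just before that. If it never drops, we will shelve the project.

Change the target first, or you may shelve the project for the wrong reason. Slices can lose about nine tenths of their granule cell production within a week while bulk NeuroD1 mRNA barely moves for two. Its specificity in the intact brain does not make it a valid culture readout.

1. Run DCX and Hes5 on your existing cDNA. Subtract the reference Ct from each target Ct to get ΔCt, then calculate percent of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt).
2. Set the dosing window from those curves. Expect about half the starting signal by day 3 and 20–30% later, which argues for dosing from plating. The evidence for this timing is limited, so let your own series decide.
3. Image sister slices daily at fixed exposure and subtract background. Keep only transcripts that decline along with the reporter.
4. Validate again under the drug. Indomethacin can lower DCX while raising the reporter signal relative to controls, so agreement in untreated slices does not carry over.
5. Claim protection only if BrdU/Prox1 counts show more newly born granule cells than in vehicle controls.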